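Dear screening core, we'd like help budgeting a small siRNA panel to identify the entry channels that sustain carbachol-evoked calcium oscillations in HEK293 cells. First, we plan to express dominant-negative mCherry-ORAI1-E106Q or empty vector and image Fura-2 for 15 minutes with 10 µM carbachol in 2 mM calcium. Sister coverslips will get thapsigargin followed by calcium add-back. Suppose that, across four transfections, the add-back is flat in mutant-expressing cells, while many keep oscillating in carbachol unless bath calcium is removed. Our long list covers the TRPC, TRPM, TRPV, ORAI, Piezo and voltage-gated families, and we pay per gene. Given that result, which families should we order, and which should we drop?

A flat add-back with persistent oscillations appears to indicate an entry route independent of ORAI. The E106Q pore mutant can inhibit all three ORAI isoforms by assembling with them, which would seem to justify dropping the whole family. That inference holds only if a flat trace means that no useful ORAI current remains.

The two assays demand very different amounts of entry. Add-back reports a bulk calcium rise against continuing extrusion, so a small influx can go undetected. During oscillations, SERCA is active and recycles most of each spike into the ER, leaving entry to replace only the fraction lost from the cell. A few endogenous channels that escape the mutant could supply this. Dependence on bath calcium fits that explanation, and four transfections establish reproducibility without improving the detection limit. Untransfected cells are a lesser concern because mCherry identifies the expressing ones.

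The alternatives are less persuasive. TRPC channels can respond to phospholipase C signalling and are the strongest rival, but this result provides no positive evidence for them, while store-operated entry is the usual support for muscarinic oscillations in HEK293 cells. These cells have little voltage-gated calcium current, there is no deliberate mechanical stimulus for Piezo, and nothing in the conditions particularly implicates TRPV or TRPM channels.

Residual ORAI activity is thus the most likely explanation, though it is not proven. The order should cover ORAI1, ORAI2 and ORAI3, dropping TRPC, TRPM, TRPV, Piezo and the voltage-gated families from this round. Because partial knockdown could leave the same small influx, the three siRNAs should also be tested together in mutant-expressing cells. Before paying for any further genes, check whether 1 µM gadolinium stops the surviving oscillations, as would be expected if ORAI sustains them.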